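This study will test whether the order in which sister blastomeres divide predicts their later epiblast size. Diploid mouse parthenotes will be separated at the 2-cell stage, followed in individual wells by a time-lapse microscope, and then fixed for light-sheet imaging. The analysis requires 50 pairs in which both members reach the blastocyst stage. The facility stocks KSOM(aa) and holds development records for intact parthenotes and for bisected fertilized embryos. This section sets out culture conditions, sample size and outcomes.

The yield of separated parthenote blastomeres cannot be inferred from embryos that were only activated or only separated. KSOM(aa) can support both of those groups while largely failing the combination. Facility records will therefore be excluded from the sample size calculation, and enrolment will be fixed only after a media pilot.

**Media.** The default will be the commercial single-step human IVF medium SAGE 1-Step. G-TL will be the comparator, since no clinical medium is established as best. About 25 split parthenotes will be randomized to each within activation batches, with sisters sharing a medium. Intact parthenotes and split fertilized embryos will serve as procedural controls only.

**Culture.** Separation will take place within five hours of first cleavage. Each blastomere will occupy 75 µL in a round-bottomed 96-well plate for 72 hours at 37°C under 6% CO₂ in air, without oil or medium renewal. The pilot will run on the time-lapse microscope itself.

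**Selection.** Pairs producing two, one and zero blastocysts will be tabulated by medium. Selection will rest on q, the proportion of surviving pairs producing two. Survival immediately after separation gives no warning of later failure and will not be a criterion. Failure confined to split parthenotes will prompt testing of a further medium before any revision of technique.

**Sample size.** The oocyte requirement will be 50/(a × s × q × r), where a is the proportion becoming diploid 2-cell embryos, s is pair survival at separation, and r is pair recovery through imaging. The lower 95% Wilson limit will be used for q.

**Outcomes.** Epiblast, primitive endoderm and trophectoderm will be counted by NANOG, SOX17 and CDX2 staining. A paired test will compare epiblast counts in earlier and later dividing sisters. Higher-to-lower ratios will be assessed against random binomial partitioning, with zeros reported separately. Roughly twofold epiblast imbalance is expected and will not count as poor culture.

**Uncertainty.** The KSOM(aa) failure has been seen in one laboratory, with one strain and homemade medium at atmospheric oxygen. Any move to commercial KSOM(aa), low oxygen or microdrops will require a fresh measurement of q.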